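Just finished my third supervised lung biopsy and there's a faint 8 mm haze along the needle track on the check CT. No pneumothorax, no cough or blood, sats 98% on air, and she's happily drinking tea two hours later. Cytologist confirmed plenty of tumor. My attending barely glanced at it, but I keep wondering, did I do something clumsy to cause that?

No, nothing here suggests clumsiness. A faint haze along the track is a little blood in the surrounding alveoli, which is an expected result of passing a cutting needle through vascular lung. It shows up on a sizeable share of check scans, including those of very experienced operators, and that's almost certainly why your attending barely looked.

At 8 mm, with no symptoms and normal sats at two hours, it needs no treatment or extra imaging of its own and should fade over days to a couple of weeks. A little track bleeding is even associated with fewer pneumothoraces, probably because it seals the path.

All that's left is the routine:

- Finish your unit's usual observation and any protocol chest film.
- Record it as minor, asymptomatic needle track hemorrhage, so nobody misreads it on an early scan.
- Tell her that a few streaks of blood in her sputum over the next day or two are common, but that breathlessness, worsening chest pain or more than a teaspoon or two of fresh blood needs urgent assessment.

For your fourth, keep planning a short path that avoids fissures and visible vessels, including those within the needle's throw. Expect some haze anyway, especially with small or deep lesions. You got diagnostic tissue with no pneumothorax and a comfortable patient, which is a good biopsy.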